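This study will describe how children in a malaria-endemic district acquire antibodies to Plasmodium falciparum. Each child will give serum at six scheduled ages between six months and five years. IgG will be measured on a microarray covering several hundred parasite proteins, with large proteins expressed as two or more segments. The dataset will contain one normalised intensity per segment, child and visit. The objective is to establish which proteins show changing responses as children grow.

Protein scores will be chosen only after the segments have been inspected. A segment that remains brightest and constant fixes the maximum, whatever happens beneath it. This occurs with pneumococcal ZmpB in heavily colonised infants, where the constant region dominates the mean as well. It is not established for malaria antigens, so we will check our own data as follows.

First, we will put the normalised intensities on a log scale and fix the set of segments for each protein across all visits.

Second, we will set an order of inspection. Within each child, we will calculate the Pearson correlation over visits for every pair of segments from a protein, then average over pairs and children. Bright proteins whose averages are no better than those of near-background proteins will come first. This comparison is not a validated cut-off and will exclude nothing. We will not screen for changes in which segment ranks highest, because a constant segment can lead at every visit.

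Third, we will plot each segment against age, with one panel per protein. These plots will decide the scoring.

Fourth, where a table requires one value per protein, we will give the mean log signal of all its segments. The dominant segment will stay in, since removing it would discard the strongest response. This mean understates change. With k segments, a rise of d in all but one appears as d(k−1)/k, and a rise in only one appears as d/k. A level mean will therefore not be taken as proof of an unchanging response.

Finally, we will report trends according to the plotted pattern. Parallel segments will be summarised by their mean, although the maximum would do equally well. A sole responding segment will be reported individually. Where the brightest segment holds steady while others change, the dominant region and the other segments will be reported separately.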